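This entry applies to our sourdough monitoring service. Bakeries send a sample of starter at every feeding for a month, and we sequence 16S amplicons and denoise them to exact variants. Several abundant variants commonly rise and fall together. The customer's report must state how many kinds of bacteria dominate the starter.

Most people would first collapse variants with constant ratios. However, separate species can grow in step, and shifting strain mixtures can unbalance copies that share cells.

1. Use correlation only to select pairs, since it cannot identify their source.
2. Classify both sequences and search whole genomes of those taxa, because single-sequence references hide differing copies.
3. Collapse tight pairs matching exactly at separate loci in one genome, even with drift. Separate pairs matching clearly different taxa.
4. Count remaining close pairs both ways, because assemblies can miss copies.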